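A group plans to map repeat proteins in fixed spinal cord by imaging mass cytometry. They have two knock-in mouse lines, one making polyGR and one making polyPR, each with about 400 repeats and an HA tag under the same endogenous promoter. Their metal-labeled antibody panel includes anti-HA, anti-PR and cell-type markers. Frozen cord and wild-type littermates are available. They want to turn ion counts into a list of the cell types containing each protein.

Start with what produces an ion count. Approximately,

counts = background + gain × protein abundance × accessible epitope fraction.

A shared tag matches the gain, but guarantees neither equal abundance nor equal accessibility. Long, endogenously expressed polyPR can therefore sit at background while polyGR stains clearly. Anti-PR also needs enough accessible epitope, so both channels can fail together, with metal labels just as with fluorophores.

Since background counts cannot establish zero abundance, expression needs measurements that bypass fixed tissue.

1. Run quantitative RT-PCR from a shared upstream exon junction to the tag. Calculate 2^(−ΔΔCt) against a housekeeping gene and the polyGR line.
2. Most importantly, test denatured protein. Homogenize frozen cord in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run a PR sandwich immunoassay on the supernatant, with wild-type and polyGR controls.

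Map only signals exceeding wild type. Positive lysate with blank images means expressed polyPR of unknown localization. Evidence for this staining failure is limited and its cause unresolved, so pilot a few sections first.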